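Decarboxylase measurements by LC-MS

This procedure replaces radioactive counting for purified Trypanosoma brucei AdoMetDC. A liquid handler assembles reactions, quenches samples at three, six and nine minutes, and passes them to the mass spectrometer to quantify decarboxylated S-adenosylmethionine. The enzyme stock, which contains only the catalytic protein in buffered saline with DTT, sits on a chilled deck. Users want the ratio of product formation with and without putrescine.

1. Dispense enzyme into two sets of wells, one with 4 mM putrescine and one with buffer. Leave substrate out so that turnover cannot begin early.
2. **Seal the plate and program a two-hour hold at 37°C for both sets.** Activation appears slow despite the high putrescine concentration. Sampling just after mixing would risk measuring partly activated enzyme, whatever the detector. The hold reportedly has no effect on basal activity.
3. Dispense a small volume of warm substrate to begin turnover. Include putrescine in the treated set's addition to avoid diluting the activator.
4. Quench on schedule, check linearity and divide the background-corrected treated slope by the control slope. Three points on a line do not prove complete activation, because a slow rise can be hard to see within nine minutes.
5. On first use, compare holds of 0, 30, 60, 120 and 180 minutes, since the minimum has not been established. Accept a hold at which treated rates have levelled off and controls have not dropped. Declining controls exaggerate the ratio.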